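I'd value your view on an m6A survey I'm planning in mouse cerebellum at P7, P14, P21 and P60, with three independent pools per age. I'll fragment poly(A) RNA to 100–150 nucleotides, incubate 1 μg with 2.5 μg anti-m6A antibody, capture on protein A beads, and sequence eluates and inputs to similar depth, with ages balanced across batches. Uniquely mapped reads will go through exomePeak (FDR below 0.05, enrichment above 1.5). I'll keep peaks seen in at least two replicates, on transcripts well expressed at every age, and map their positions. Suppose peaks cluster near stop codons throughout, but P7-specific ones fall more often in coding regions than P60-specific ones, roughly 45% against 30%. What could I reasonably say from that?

What this assay registers is fragments that the antibody and beads retain more than the input predicts, so I first ask what else could be retained. Some sequences stick without m6A, and the antibody also recognizes cap-adjacent m6Am. The latter lies at transcript starts, making it a poor explanation for extra coding peaks. Sequence-driven sticking should largely recur at every age on these shared transcripts. If there were no real m6A signal, I would expect mostly shared background peaks without strong stop-codon clustering. Seeing that clustering throughout is good evidence that the pulldown works, although it does not validate every peak.

Could coverage hide coding peaks at P60? Degraded RNA loses upstream sequence during poly(A) selection, and changing 3′ UTR usage alters where peaks can be detected. Matched inputs, the expression filter, similar depth and balanced batches remove much of that concern. A 15-point shift would need a substantial, consistent age difference in coverage, which would be visible in the inputs and which I have no particular reason to expect.

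I also hesitate over the word specific, since a peak enriched 1.6-fold at one age and 1.4-fold at another can earn that label. Requiring two replicates reduces this, and random threshold crossing would tend to dilute a positional contrast. With hundreds of peaks per set and comparable pulldown quality, it is unlikely to create 45% against 30%. Plotting the same peaks' enrichment at both ages would show how decisive the differences are.

I would therefore say that m6A enrichment stays concentrated near stop codons throughout cerebellar maturation, while, among consistently expressed transcripts, peaks detected only at P7 lie in coding regions more often than those detected only at P60. That is a reasonable descriptive finding, consistent with developmental redistribution of methylation. It does not yet identify the exact adenosines, the fraction methylated or a functional consequence.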